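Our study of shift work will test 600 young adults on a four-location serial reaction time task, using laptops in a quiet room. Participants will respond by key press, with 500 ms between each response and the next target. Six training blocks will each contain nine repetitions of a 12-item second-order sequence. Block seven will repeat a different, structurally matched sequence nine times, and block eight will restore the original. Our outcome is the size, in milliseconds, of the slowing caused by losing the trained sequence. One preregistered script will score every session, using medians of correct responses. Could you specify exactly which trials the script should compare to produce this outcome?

The conventional score subtracts the average of blocks six and eight from the whole of block seven. That is adequate for showing that learning occurred, but your outcome is the size of the cost, and block seven is itself a training block. Its new sequence repeats nine times, a sixth of the exposure given to the original. Participants can adapt during those 108 trials, so a whole-block median, dominated by responses made after several repetitions, risks understating the initial slowing. If shift work affects adaptation, that bias would also differ between groups.

An early window limits this problem at the price of noise. One cycle leaves too few correct responses for a stable median, whereas two cycles give up to 24 and allow little new learning. With 600 participants, that is a reasonable trade for group estimates. The first two trials should go, because a second-order sequence needs two preceding locations to predict the next. Trials 3 to 26 then cover every sequence position exactly twice.

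The baseline should occupy the same positions within its block. Comparing the end of block six with the start of block seven would mix sequence loss with any recovery from fatigue at the boundary. Block eight would normally correct for general practice, but its opening trials follow the interfering sequence and may still be slowed. Practice gains across one block this late in training should be the smaller distortion.

Other concerns carry little weight. Constant laptop latency cancels in the subtraction, structural matching controls location and transition frequencies, and medians contain occasional lapses.

For each participant, take the median correct response time on trials 3 to 26 of block seven and subtract the median correct response time on trials 3 to 26 of block six. Leave block eight out of this outcome. I am fairly confident this best estimates the immediate cost; dilution of a whole-block score by new learning is a plausible risk of unknown size.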